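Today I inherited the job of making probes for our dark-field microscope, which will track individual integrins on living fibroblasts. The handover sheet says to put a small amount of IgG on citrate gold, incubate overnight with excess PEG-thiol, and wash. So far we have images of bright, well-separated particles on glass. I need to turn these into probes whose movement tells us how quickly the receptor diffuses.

I would see those bright spots with or without antibody. Although the IgG goes on first and sparsely, the long thiol soak and washes could leave essentially none, so I might end up tracking nonspecifically stuck gold.

I'll react the IgG with orthopyridyl disulfide-PEG-succinimidyl valerate first, giving it a sulfur anchor, and then add gold and backfill. I'll budget for losing about half. Adsorbed antibody seems to survive in some people's hands, so I'll make both versions, strip the washed particles, and compare their protein on a gel before recording tracks.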